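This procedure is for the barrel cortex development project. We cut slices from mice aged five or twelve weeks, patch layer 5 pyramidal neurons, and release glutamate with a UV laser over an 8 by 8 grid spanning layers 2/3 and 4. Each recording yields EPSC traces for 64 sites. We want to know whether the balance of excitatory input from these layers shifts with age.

1. Use PV-Cre mice injected with Cre-dependent halorhodopsin 2–4 weeks earlier, and verify expression throughout the grid. Flashes recruit parvalbumin (PV) interneurons early, which probably blocks excitatory spikes. Ordinary maps thus understate input unevenly, and changing inhibition can resemble changing connectivity.
2. Hold near −60 mV with cesium gluconate to isolate EPSCs, remembering that this does nothing about presynaptic suppression. Omit GABA-A blockers because they provoke epileptiform discharges.
3. Shine 593 nm light across the field from 7 ms before to 60 ms after each flash. At both ages, confirm in cell-attached mode that labeled PV cells stay silent.
4. Run each grid with and without yellow light so that every neuron provides its own control.
5. Sum amplitudes of EPSCs beginning at 3–25 ms, avoiding direct responses, and deduct spontaneous rate × mean amplitude × 22 ms.
6. Inspect event timing, because a prolonged rise suggests polysynaptic input.
7. Compare ages using silenced maps, which remain lower bounds. Tabulate silenced-to-control ratios by layer and age, since the size of this bias is not well established.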